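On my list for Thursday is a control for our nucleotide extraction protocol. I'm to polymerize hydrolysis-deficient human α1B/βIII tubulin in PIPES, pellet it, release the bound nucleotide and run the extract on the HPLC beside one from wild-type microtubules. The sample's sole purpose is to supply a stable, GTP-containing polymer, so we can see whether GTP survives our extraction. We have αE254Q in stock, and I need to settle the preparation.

Pure αE254Q is the thing to use. Its unusually fast growth and nucleation, and its extra curvature with EB3, would matter if I were modeling how a normal cap assembles. For that I would blend it with four parts αE254N. Thursday's sample only has to stay polymerized and hold GTP, and Q does both. How quickly the polymer formed won't enter my reading of the chromatogram, so a second mutant would add work for no benefit.

I'll polymerize Q warm with 1 mM GTP, spin it through a warm, nucleotide-free glycerol cushion, and rinse the pellet well so that free GTP doesn't inflate the signal. The wild-type sample gets the same handling. Then I'll extract both and identify the peaks against GTP and GDP standards.

Wild type should contain both nucleotides, because α-tubulin keeps its nonexchangeable GTP, while Q should give almost entirely GTP. If Q shows substantial GDP, I'll run the GTP standard through the extraction to look for breakdown. If its GTP comes through intact, I'll adopt the protocol.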